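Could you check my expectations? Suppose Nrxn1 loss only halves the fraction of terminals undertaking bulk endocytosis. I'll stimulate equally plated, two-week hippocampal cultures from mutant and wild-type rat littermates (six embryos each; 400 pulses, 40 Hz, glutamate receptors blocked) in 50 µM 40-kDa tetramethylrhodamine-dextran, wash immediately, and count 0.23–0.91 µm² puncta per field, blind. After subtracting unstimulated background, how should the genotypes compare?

A 40-kDa dextran is largely excluded from single retrieving synaptic vesicles but enters bulk endosomes, and 400 pulses at 40 Hz is a strong trigger for that pathway. Your size window selects roughly terminal-sized spots. After subtracting unstimulated background, the count therefore approximates the number of terminals in the field multiplied by the fraction that performed detectable bulk uptake. A terminal generally counts once, however many endosomes it forms.

That makes terminal density worth a thought, since neurexins are synaptic adhesion proteins. To produce a twofold difference by itself, though, the mutation would have to remove about half the terminals. Nrxn1 loss mainly affects synaptic function, and the other neurexins remain, so a loss on that scale is unlikely. Your cultures are also matched for plating and age, and your supposition changes only the responding fraction. Ordinary differences in density between fields will add scatter without favouring either genotype.

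Blocking glutamate receptors prevents recurrent activity from giving one genotype a different effective stimulus, and immediate washing gives both the same loading window. Average the fields within each embryo, subtract its own background, and compare the six values per genotype.

You should see about half as many evoked dextran puncta per field in the mutants, with the remaining puncta similar in size and brightness. If wild type gives 100 above background, expect roughly 50.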